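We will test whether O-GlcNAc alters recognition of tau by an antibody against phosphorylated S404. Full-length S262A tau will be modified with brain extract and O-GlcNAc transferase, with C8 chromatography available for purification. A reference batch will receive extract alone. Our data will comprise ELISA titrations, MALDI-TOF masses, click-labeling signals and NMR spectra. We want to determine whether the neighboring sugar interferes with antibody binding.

**Preparation.** The comparison requires demonstrably sugar-rich antigen. We will not rely on a final C8 run, because limited evidence indicates that extract-treated tau shows no enrichment by MALDI-TOF. We will glycosylate first, fractionate while the protein is unphosphorylated, and pool the richest fractions by mass and click signal. Poor fractions will be reglycosylated and refractionated. We expect to retain about a third, with S400 roughly 60% occupied.

Both batches will then be treated at 10 µM with extract for 24 hours, with okadaic acid and with 10 µM PUGNAc to protect the sugar.

**Verification.** We will count phosphates at 80 Da each and measure S400 glycosylation and S404 phosphorylation by NMR. Matching totals will not suffice. Sugar at S400 changes the total only slightly while lowering S404 phosphorylation by nearly a third, which could weaken the ELISA signal without obstructing the antibody at all.

**Interpretation.** We will plot binding against the measured amount of phosphorylated S404. We will report interference only if a deficit remains after accounting for that amount.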